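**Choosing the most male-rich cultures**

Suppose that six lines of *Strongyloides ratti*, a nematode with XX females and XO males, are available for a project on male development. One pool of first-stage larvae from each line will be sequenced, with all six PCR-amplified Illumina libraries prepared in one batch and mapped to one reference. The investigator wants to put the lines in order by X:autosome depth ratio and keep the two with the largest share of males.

Depth ratios need care when they are converted into percentages. Amplified libraries from XX infective larvae of this species give about 0.7 where 1 is expected, so females can appear partly male. The value has only a single dataset behind it and findings vary among laboratories, which is why anyone needing a percentage should first check known females under their own protocol.

This investigator needs only an order, however, and the pools share a life stage, a library batch and a reference. A pool with male fraction m has an expected ratio of b(1 − m/2), where b is the ratio for females alone. Whether b is 1 or 0.7, more males means a lower ratio. Multiplying all six values by the same factor cannot rearrange them, so a female baseline would leave the choice unchanged.

The ordinary comparison is therefore correct. Filter the libraries identically, divide mean X depth by mean autosomal depth in each, sort the results, and keep the two lines with the lowest ratios.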